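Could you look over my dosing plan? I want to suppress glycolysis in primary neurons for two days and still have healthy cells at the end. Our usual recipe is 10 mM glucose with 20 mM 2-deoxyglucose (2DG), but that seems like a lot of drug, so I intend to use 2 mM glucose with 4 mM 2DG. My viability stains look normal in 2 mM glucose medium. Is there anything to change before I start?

Start at 10/20 mM glucose/2DG, which can leave survival at control levels. Diluting both sugars tends to kill more neurons over 48 hours, despite the unchanged ratio and smaller drug dose. Your stains cannot exclude this, because glucose that suffices alone may become inadequate with 2DG present.

Compare 10/20, 5/10 and 2/4 mM against controls containing the same glucose, with mannitol replacing 2DG. Divide propidium iodide-positive nuclei by Hoechst-positive nuclei, repeating across preparations because the threshold is poorly established. Choose a mixture without excess death, and confirm that it inhibits glycolysis.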